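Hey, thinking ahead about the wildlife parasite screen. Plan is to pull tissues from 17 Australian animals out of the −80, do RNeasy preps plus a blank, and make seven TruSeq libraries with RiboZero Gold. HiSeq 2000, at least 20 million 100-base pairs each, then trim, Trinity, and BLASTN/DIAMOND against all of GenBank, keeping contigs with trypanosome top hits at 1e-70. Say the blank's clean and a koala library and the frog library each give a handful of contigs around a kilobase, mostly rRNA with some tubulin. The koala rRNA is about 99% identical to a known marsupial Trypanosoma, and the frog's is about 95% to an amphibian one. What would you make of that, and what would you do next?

Parasite RNA starts as a tiny fraction of each tissue, probably much of it in residual blood. It should survive at −80 if the tissue is lysed without lingering thawed, and RNeasy retains the longer rRNAs and mRNAs. RiboZero Gold targets mammalian rRNA, so much of the divergent trypanosome rRNA passes through. Trypanosome large-subunit rRNA is also naturally split into pieces. A few kilobase contigs of rRNA and abundant tubulin message are thus what a modest infection should leave.

RNA or reads could move between samples during extraction or sequencing, and a clean blank does not exclude every such transfer. However, transfer would give matching sequences in both libraries. Two different sequences, each related to parasites of the appropriate host group, would need two conveniently matched contamination sources, which is unlikely.

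At the search step, conserved host or fungal rRNA and tubulin could pass 1e-70 against a trypanosome. With all of GenBank competing, though, they should match their own relatives better. Identities of 95–99% across most of a kilobase are well beyond what general eukaryotic conservation would explain.

The result would be good evidence of Trypanosoma in both the koala and frog material. The koala parasite is the known marsupial species or a close relative. The frog parasite is related to amphibian trypanosomes and may be unsequenced, although 95% alone does not establish a new species. Neither finding shows disease or prevalence, and negative libraries do not exclude light infections.

The next step is to map reads back to check and extend the contigs, identify which are 18S, and place those in a tree with broad trypanosome references. RT-PCR and Sanger sequencing of 18S, ideally with gGAPDH, on the individual extracts would then confirm the findings, identify the infected animals and tissues within any pools, and test how distinct the frog lineage is.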